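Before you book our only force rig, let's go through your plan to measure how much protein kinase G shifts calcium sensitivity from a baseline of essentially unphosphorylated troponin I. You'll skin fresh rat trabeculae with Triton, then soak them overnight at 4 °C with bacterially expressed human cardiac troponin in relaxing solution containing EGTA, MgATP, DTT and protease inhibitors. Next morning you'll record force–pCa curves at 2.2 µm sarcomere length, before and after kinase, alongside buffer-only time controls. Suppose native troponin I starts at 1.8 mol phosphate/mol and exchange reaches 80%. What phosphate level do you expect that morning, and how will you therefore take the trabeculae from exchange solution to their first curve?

Bacterially expressed troponin starts unphosphorylated, so replacement alone would leave 0.2 × 1.8 = 0.36 mol phosphate/mol. That is already appreciable, equivalent to 18% of troponin I carrying phosphate on both N-terminal serines. It also assumes that no phosphate is added or removed overnight.

Triton removes membranes and soluble proteins, but some kinases and phosphatases remain associated with myofilaments, including anchored protein kinase A. The soak supplies MgATP and fresh substrate for many hours, with no kinase inhibitor. EGTA suppresses calcium-dependent enzymes but does not stop protein kinase A, and cold only slows it. The incoming troponin could therefore acquire phosphate at serines 23 and 24, the same sites that protein kinase G targets. Retained phosphatases would act in the opposite direction, and the balance cannot be calculated from these facts. Thus 0.36 is only the dilution estimate, and the morning level could be considerably higher.

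Any such occupancy would desensitize the baseline and shrink the subsequent kinase response. Buffer-only controls account for rundown during the recordings, but they share the overnight history and would not expose this error. Washing removes free troponin without removing covalent phosphate. Omitting ATP would prevent phosphorylation but induce rigor and leave the native contribution unaddressed. Deliberate dephosphorylation deals with both sources. It will also strip sites on other proteins, including myosin-binding protein C, so the measured shift will refer to a dephosphorylated myofilament background.

Going straight from a rinse to the first curve carries a real risk of underestimating the shift. All trabeculae, including time controls, should be washed free of excess troponin, treated with a phosphatase such as the PP2A catalytic subunit, and washed thoroughly into relaxing solution containing the protein kinase A inhibitor peptide PKI before recording at 2.2 µm. The rig should be booked once a Phos-tag blot of identically treated trabeculae shows essentially unphosphorylated troponin I.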